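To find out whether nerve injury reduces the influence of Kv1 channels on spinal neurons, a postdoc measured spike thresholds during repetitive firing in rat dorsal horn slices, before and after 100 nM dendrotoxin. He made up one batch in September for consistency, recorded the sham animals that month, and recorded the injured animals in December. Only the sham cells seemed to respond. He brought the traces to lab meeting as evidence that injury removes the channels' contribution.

The injured group received toxin that was three months older. Since dendrotoxin can deteriorate in the freezer even when made up correctly, storage alone could explain the apparent effect of injury. The September responses show only that it worked in September.

He should try the remaining aliquots on new sham slices or large deep cerebellar nuclear neurons, using the original perfusion setup. Retained activity would back the December data. Lost activity would leave them uninterpretable, because nobody could say when it disappeared. In that case he should repeat with fresh stock, interleave the groups, and finish in about four weeks. Evidence for that deadline is slim, so concurrent positive controls are the better safeguard.

The threshold comparison needs tightening as well. Working toxin may produce a drop of just 1.5 to 4 mV, small enough for depolarization to hide through sodium channel inactivation. He should block fast synaptic transmission, hold each cell at its own pretoxin interspike voltage with steady current, and apply a fixed 10 V/s criterion to averages of at least 50 peak-aligned spikes. Until then, the injury claim remains open.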